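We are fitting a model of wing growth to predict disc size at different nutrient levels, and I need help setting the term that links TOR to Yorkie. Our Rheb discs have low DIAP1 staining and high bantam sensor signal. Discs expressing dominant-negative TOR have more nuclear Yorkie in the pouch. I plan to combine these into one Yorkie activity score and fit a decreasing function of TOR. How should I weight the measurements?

Data like yours can arise from two separate processes. High TOR lowers the survival factors DIAP1 and bantam, apparently without reducing Yorkie activity. Low TOR leaves pouch Yorkie more nuclear and less phosphorylated, but less bound to its targets and less productive. Together they mimic a single inhibitory relationship, so any weighting could give your term the wrong sign at low TOR.

First, rebuild the score from transcription. Measure fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer at each TOR level, using Yorkie knockdown to establish that decreases are detectable. Match temperatures, because ex-lacZ may overlook TOR inhibition at 25°C and respond with stronger GAL4 induction at 29°C.

Second, compare DIAP1 protein with its reporter. If only the protein drops under Rheb, give TOR a separate route to survival. Leave nuclear fraction and phospho-S168 out of the activity score.

Third, resolve conflicting readouts with Yorkie chromatin immunoprecipitation. Budget 150–200 discs for each genotype, with IgG, an unrelated locus and Yorkie knockdown as controls. Normal diap1 enrichment is just two- to threefold, and strong inhibition may remove about half the occupancy. Obtain inhibited material by inducing throughout grown discs 8–10 hours before dissecting.

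Fourth, separate growth from death before fitting size. Stain Rheb discs for active caspase, then resupply DIAP1 and bantam at levels that do not enlarge normal discs. Restoring both can roughly double the size, so omitting death could badly distort your growth rate.

Finally, let the model reduce Yorkie activity only where reporters decline, preferably with lower occupancy and stable unrelated genes. Support for these patterns is limited, and the bypass has no known mechanism, so estimate the terms from your own discs. Keep the unproductive nuclear state confined to the pouch.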